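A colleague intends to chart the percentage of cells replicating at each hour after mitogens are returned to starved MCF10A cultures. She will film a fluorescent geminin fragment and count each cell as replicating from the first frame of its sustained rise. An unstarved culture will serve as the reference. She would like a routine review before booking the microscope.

As planned, the chart would credit released cells with replication before they show any detectable synthesis. The fragment starts accumulating at APC/C-Cdh1 inactivation. That is a fair stand-in for S-phase entry in her reference, but in the first cycle after starvation, median EdU emerges about an hour afterwards. The reference therefore cannot cancel the discrepancy.

She should stop parallel movies of both cultures while cells are entering S phase, label with 10 μM EdU for 15 minutes, then fix and stain. With onset scored identically, she can pair cells with their tracks and group them by time since onset, more than 50 to a group. She should then find where median EdU clears background, using a common standard, and confirm that replicates agree.

Simply shifting every cell by an hour would be unsound, since that is an approximate population value with little evidence behind it. It also remains open whether synthesis is absent or merely faint during the gap.

The booking can go ahead with this addition. The chart should show the percentage past APC/C-Cdh1 inactivation unless EdU and onset coincide.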